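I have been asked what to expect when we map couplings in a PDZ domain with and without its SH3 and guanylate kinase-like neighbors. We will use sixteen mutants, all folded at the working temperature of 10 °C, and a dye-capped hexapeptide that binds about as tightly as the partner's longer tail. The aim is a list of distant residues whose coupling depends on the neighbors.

Misfolded mutants would be most people's concern, but ours are folded. What catches my eye is a simplified component that matches the original on one measurement and is being trusted for another. Two complexes can be equally stable yet respond differently to a pair of perturbations.

So the hexapeptide's affinity says little about its couplings. I may well see a few strong distal ones only in the large construct, and listing them could exaggerate what the neighbors do. Such couplings can disappear when the peptide is extended, bringing the maps closer together. The cause is unknown and the evidence narrow, so I can't forecast the size, or even promise that direction.

My prediction is therefore only that the list may change with the ligand. Before drawing it up, I will run the same mutations in both constructs against about fifteen native residues, and compare the multidomain-minus-isolated differences between lengths. Those that survive go on the list, and those that vanish get described as hexapeptide-specific.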